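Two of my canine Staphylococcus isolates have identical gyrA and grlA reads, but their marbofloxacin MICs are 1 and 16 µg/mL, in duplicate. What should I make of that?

A sixteenfold gap is well beyond normal MIC variation, so the resistant isolate probably has something your reads don't cover, or the sequence and MIC came from different cultures.

Check what the shared sequence actually says. If both carry changes at GyrA 84 and GrlA 80, then 16 µg/mL is expected and the isolate at 1 is the oddity. If both are wild type or have a single change, the 16 needs explaining.

I'd first exclude a mixed culture or swap. Restreak both, confirm the species, and repeat the MIC and sequencing from the same single colony, with S. aureus ATCC 29213 as the MIC control. Look at the existing traces for double peaks at those codons, too.

If the gap holds, check that your reads span both resistance-determining regions, then sequence gyrB and grlB. Alongside that, test efflux by running marbofloxacin and ciprofloxacin MICs with and without 20 µg/mL reserpine, including a reserpine-only growth control. A fourfold or greater drop supports efflux, although efflux alone would rarely explain the whole difference.

If neither accounts for it, sequence both genomes and compare the complete topoisomerase genes, the norA promoter and efflux regulators. Meanwhile, treat the isolate at 16 as resistant, whatever its genotype.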